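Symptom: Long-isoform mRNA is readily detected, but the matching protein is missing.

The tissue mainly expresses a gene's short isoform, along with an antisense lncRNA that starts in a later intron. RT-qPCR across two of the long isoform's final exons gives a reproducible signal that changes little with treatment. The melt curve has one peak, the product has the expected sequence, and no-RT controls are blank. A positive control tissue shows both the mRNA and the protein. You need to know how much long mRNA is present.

Move the forward primer upstream of the lncRNA's promoter, reading in the host gene's direction. Such promoters can work both ways, making a sense RNA that joins an unannotated first exon to the host's remaining exons. Primers in the final exons then amplify it along with the long mRNA. Your checks pass because the products are identical, and a control tissue with a silent internal promoter behaves perfectly. Strand-specific reverse transcription cannot help, as both RNAs are sense.

1. Locate the short isoform's terminal exon and the antisense promoter. Use H3K4me3 or open chromatin tracks where available, and trust positions over exon numbers.
2. Open stranded RNA-seq from the affected tissue. Look for sense reads restarting near the promoter and a new exon spliced into the host. Regard every exon after that as shared. If you have no data, assume the same.
3. With the forward primer before the promoter, amplify a junction absent from the short isoform. Alternatively, use host exons on either side of the promoter, which also demonstrates transcription through it.
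4. Make sure only spliced RNA can yield the product. Antisense transcripts can run past their annotated ends.
5. Test old and new pairs together, using the control tissue as calibrator. For each, compute Q = E^(calibrator Cq − sample Cq). E is the amplification factor per cycle, or 2 for perfect doubling.
6. If the old pair's Q is far higher, confirm an internal start with 5′ RACE or a primer in the new exon. Recalculate treatment effects with the new pair, since the extra RNA may have concealed induction.
7. Recheck protein size by western blot. If intermediate isoforms share the new junction, distinguish them by long-range PCR or long reads.

The evidence for this cause comes from mouse cardiac Trdn, so verify it at your locus. Distal primers remain valid where no internal sense RNA is made.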